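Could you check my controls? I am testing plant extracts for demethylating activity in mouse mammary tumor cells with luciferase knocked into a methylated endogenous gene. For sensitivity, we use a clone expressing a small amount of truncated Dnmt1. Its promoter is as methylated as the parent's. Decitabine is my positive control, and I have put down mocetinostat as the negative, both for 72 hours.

Most people would pick that negative control, since HDAC inhibitors alone barely activate densely methylated genes. Your clone, however, could brighten tenfold or more without demethylating, probably because scarce, truncated Dnmt1 recruits repressors poorly.

Use vehicle as your negative. Run a mocetinostat dose series around 300 nM in clone and parent, dividing each signal by that line's vehicle signal. This check matters because the evidence comes from one allele in one human background. Bisulfite-sequence the promoter before calling any extract demethylating, since one containing an HDAC inhibitor could also score.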